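Dear student,

A hurried reader takes a normal fluorescence ratio from sensor bacteria to mean that their membranes are intact. Yet acidic, lactate-rich culture fluid, added to test for antimicrobials, can erase both peaks behind that ratio and conceal real damage. Nobody knows how.

Similarly, a poor nanopore sequencing run need not mean that a blood culture held few microbes. Extracts made after removing human cells can disable the pores that read DNA, probably through leftover contaminants. In both cases, the sample spoils its own detector. Now consider your plan.

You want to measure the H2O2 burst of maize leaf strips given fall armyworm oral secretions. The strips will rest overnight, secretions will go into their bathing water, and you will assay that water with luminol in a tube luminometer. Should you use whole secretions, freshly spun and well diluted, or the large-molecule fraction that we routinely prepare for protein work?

Your stimulus also ends up in the detection reaction, where anything it carries can weaken the signal. The secretions correspond to the culture fluid or impure extract, and luminol to the sensor or pores. You could therefore call responsive maize unresponsive. The resemblance supplies no cure, however, since nothing here points to acidity or to a dispensable preparation step.

Crude *Mythimna loreyi* secretions suppress luminol light even at 1:500 and can hide the entire burst of rice strips. For your insect this is only a suspicion, but I would choose the large-molecule fraction, since dilution weakens the stimulus too. Make sure it is dialyzed at a 3.5 kDa cut-off, accepting that small elicitors may escape. Without tissue, check that 2 µM H2O2 adds about as much light in it at working strength as in water. Then try it at 1:100, reading before treatment and at one, three and five hours.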